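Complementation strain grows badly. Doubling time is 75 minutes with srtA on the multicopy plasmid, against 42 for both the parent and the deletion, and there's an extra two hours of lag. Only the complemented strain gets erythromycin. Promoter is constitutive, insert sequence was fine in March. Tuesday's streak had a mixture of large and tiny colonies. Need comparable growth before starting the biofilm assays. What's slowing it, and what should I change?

The likeliest cause is too much SrtA, a membrane protein that you're expressing constitutively from a multicopy plasmid. Erythromycin is a close second, since only this strain gets it, and it could explain the lag, particularly if resistance is inducible. The plasmid backbone may add a burden too. The mixed colonies make me suspect that faster-growing variants with a damaged insert or reduced expression are taking over, so March's sequence may no longer apply.

Go back to the earliest frozen stock and run one growth curve with the complemented strain and the deletion carrying empty vector, each with and without erythromycin. Include the parent without drug, and start everything from exponential precultures at the same OD. If only the srtA strain is slow without drug, it's expression. If both recover without drug, it's the selection. If both stay equally slow, it's the backbone.

Meanwhile, patch three or four colonies of each size onto erythromycin, PCR across the insert, and send a plasmid from each type for whole-plasmid sequencing. Don't just pick a large colony, because the tiny ones may be the correct strain.

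If expression or the backbone is responsible, I'd put a single copy of srtA back in the chromosome under its native promoter, either at a neutral site or at the original locus with a silent marker. That removes both the dosage problem and the antibiotic. A low-copy vector with the native promoter is quicker, while an inducible promoter is useful if you need to titrate expression.

If it's just erythromycin, keep selection in the precultures, wash the cells and run the assay without it, since the drug can itself alter biofilm formation. Put empty vector in the parent and deletion, and check retention by plating dispersed biofilm with and without drug.

Before starting the biofilms, aim for doubling times within about 10% and confirm that a known SrtA substrate is back in the wall. Normalising crystal violet to OD won't correct for a gap this large.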